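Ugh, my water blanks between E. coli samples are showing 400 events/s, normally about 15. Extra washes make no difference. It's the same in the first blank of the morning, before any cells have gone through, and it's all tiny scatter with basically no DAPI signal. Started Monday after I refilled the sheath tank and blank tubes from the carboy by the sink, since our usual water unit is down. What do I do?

It's almost certainly particles in the carboy water, given the timing and the DAPI-negative events before any cells have run.

1. Get bottled sheath or another lab's ultrapure water, and filter it at 0.1 or 0.2 µm.
2. Run some in a new tube. A drop implicates the blank water, while any remaining excess points to the sheath.
3. Empty, rinse and refill the tank with the clean supply, and replace your blanks and anything else made from the carboy.
4. Purge air from the sheath filter, prime, and flush for 15 to 20 minutes, then recheck at unchanged settings.

If it stays well above 15 events/s, replace the sheath filter. Don't raise the threshold, as you could lose cells. DAPI-gated counts since Monday are probably fine, but recheck dilute samples.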